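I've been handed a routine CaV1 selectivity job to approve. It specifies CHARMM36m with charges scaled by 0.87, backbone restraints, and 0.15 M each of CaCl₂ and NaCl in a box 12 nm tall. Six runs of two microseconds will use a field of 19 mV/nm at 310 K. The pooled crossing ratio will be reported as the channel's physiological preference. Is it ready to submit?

The plan gets its events by driving the system, and then reports their ratio as though the drive were irrelevant. That works only if all the competing processes speed up together. Once the energy supplied is a sizeable part of the barrier that holds one of them back, I can't assume that they will.

How large is this drive? Multiplying 0.87 by 19 mV/nm by 12 nm gives nearly 200 mV. The process being held back is Na⁺ passage, obstructed by a pair of Ca²⁺ ions in the filter. At this voltage the model lets the two species through about equally, probably because the pair blocks less well or is easier to get around. We would understate its selectivity more than tenfold, and six agreeing replicates would make the error look convincing.

It isn't ready. Selectivity that is lost at 200 mV is around thirtyfold at 100 mV, so the measurement belongs at or below the latter. I'll change the field to 9.6 mV/nm. Twelve microseconds would then yield about fifty Ca²⁺ crossings and perhaps a single Na⁺ crossing, so I'll increase the total to at least forty microseconds, accepting that the interval will still be wide. I'll add a calcium-free run to confirm the block, and have the report state the effective voltage, both raw counts and the 95% interval.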